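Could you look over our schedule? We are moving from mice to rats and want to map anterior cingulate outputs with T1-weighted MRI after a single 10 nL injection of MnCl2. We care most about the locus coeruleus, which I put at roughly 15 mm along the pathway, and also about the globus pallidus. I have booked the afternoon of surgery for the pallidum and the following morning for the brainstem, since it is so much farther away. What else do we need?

That schedule could catch the locus coeruleus after it has faded and the pallidum before it has filled, making both connections look weak. At about 5 mm/h, manganese covers 15 mm in three hours. Afterward, brightness depends on supply minus clearance.

In mice, a tiny cortical deposit is nearly gone within a day. Direct targets, including the locus coeruleus, tend to decline between 6 and 24 h, while the pallidum and nigra keep gaining, possibly through the heavily loaded striatum. That evidence is thin and rats are larger, so begin with a pilot.

Image every region before injection and at 30 min, 3 h, 6 h, 12 h and 24 h. Align and normalize the scans, then calculate 100 × (S(t)/S(30 min) − 1) from mean regional intensity S. Test the change from 6 to 24 h with rat as a random effect. Confirm that the injection site fades, and check beside the fourth ventricle for spillover. Then book each target's session from its measured curve.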